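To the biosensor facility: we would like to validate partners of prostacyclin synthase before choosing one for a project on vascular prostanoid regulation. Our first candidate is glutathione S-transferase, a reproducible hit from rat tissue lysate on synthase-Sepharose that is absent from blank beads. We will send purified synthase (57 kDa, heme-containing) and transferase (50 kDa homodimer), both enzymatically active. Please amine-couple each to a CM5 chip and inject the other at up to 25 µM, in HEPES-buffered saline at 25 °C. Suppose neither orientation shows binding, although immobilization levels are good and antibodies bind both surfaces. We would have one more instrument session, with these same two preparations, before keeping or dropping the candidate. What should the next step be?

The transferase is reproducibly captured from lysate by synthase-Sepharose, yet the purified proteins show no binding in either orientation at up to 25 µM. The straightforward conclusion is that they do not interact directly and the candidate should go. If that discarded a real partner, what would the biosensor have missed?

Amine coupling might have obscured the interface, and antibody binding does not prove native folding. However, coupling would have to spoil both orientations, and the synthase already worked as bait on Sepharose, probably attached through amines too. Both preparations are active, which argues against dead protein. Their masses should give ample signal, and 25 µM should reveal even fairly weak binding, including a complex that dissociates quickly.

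It would have missed any site that the purified protein keeps covered. The transferase is a homodimer, with one face of each 25 kDa subunit buried whether it sits on the chip or flows over it. Identifying the protein in a bead eluate says nothing about whether it was captured as a dimer or as a free subunit. Monomer binding could therefore explain every observation. So could a missing lysate component, and deduction cannot settle between them, but the monomer is a specific possibility that I can test with just these two proteins.

Brief acid exposure often separates noncovalent subunits. On a lightly coupled surface, the untethered half should wash off and the remainder should be too scattered to pair again. The instrument itself will report that loss of mass.

I would spend the session on such a transferase surface, pulsing it briefly with glycine at pH 2 to 3, restoring neutral buffer and injecting synthase from 0.05 to 25 µM. My two checks are that the immobilized response falls by about half and that synthase ignores an unrelated acid-treated protein. I would keep the candidate if specific binding appears and drop it if confirmed monomers stay blank. Rescue is uncertain, but I am reasonably sure this is the best remaining test.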